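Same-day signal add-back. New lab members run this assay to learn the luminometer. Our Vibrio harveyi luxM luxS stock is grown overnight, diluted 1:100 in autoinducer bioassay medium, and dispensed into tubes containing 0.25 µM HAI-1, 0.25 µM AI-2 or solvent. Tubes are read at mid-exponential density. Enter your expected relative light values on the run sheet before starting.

1. List the signals present at reading, because their combination sets the brightness. This strain's own CAI-1 should still be scarce.
2. Enter HAI-1 about a thousandfold below AI-2. Comparable values are unlikely because unoccupied receptors keep suppressing light.
3. Include AI-2 plus 0.1 µM HAI-1, because working HAI-1 can double that response.
4. Avoid copying overnight HAI-1 values, since they may include accumulated CAI-1's contribution.
5. Check your predictions now and reread at 14–16 hours, because other labs report mixed outcomes.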